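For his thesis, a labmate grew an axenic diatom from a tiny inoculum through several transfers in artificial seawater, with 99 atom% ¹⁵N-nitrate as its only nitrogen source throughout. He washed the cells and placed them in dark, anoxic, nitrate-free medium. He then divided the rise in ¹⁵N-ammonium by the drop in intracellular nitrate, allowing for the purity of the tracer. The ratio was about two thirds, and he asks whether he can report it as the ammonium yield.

He should report the yield as calculated, with its uncertainty across replicates. The appropriate formula is the increase in excess ¹⁵N-ammonium / (0.99 × decrease in stored nitrate), which is what he used.

Relying on the enrichment printed on the bottle goes wrong when cells first build up a store of ordinary nitrate and are later given tracer. Some of that store can outlast both starvation and washing, leaving the pool perhaps half labeled. In that design, one must measure the store's ¹⁵N fraction at time zero and divide the labeled products by it, or unlabeled product will pass for a missing sink.

These cells, however, had the tracer as their sole nitrogen source through several transfers. Any ordinary nitrate in the inoculum was consumed or diluted away long ago, so the store matches the tracer, and no further enrichment correction is needed.

The remaining third therefore deserves the usual follow-up. He can measure labeled nitrite and gases, and check the medium for leaked nitrate, before assigning it to any pathway.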